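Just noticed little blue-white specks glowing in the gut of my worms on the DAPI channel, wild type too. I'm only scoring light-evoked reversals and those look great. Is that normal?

Yes, that's normal. Those are gut granules, lysosome-related organelles in the intestinal cells that naturally fluoresce blue under UV. Wild-type worms have them too, and they won't affect your reversal scoring, so carry on.

Just keep assay animals away from the DAPI excitation before testing, because UV and violet light trigger escape responses on their own and prolonged exposure harms the worms. If you want a look, use spare animals or do it after scoring.

The granules can also show up in the GFP channel, so if you ever check a faint reporter, compare it with wild type at the same exposure.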